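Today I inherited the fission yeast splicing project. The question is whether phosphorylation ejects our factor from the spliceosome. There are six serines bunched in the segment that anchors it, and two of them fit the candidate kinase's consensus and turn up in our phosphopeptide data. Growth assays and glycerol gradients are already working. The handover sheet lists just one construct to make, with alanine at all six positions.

That construct alone could fool me. Six changes in the anchor might let the factor drop off without phosphate, erasing the very retention I am looking for. Changing just the two consensus serines has a better chance of preserving attachment while blocking the trigger. I will build that double mutant now, plus its glutamate version and a triple including a neighbour, and run them beside the six-site mutant and wild type. The most retained one gets my attention. The loosening explanation is unproven, so I will check it with graded salt washes.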